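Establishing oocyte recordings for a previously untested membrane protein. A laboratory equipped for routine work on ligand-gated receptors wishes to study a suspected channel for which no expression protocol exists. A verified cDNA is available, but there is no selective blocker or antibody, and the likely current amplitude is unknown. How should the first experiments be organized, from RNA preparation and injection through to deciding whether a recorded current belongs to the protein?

Begin with an RNA dose series and a broad functional screen against matched controls.

- Subclone untagged and tagged versions between Xenopus globin untranslated regions, linearize, transcribe capped, polyadenylated RNA, and check it on a gel.
- Inject 1, 10 and 50 ng in 50 nl, including water controls and a familiar receptor. Incubate at 18 °C and record on days two to five.
- In ND96, step from −120 to +60 mV, then try candidate ligands, pH changes and ion substitutions.
- Look for dose-dependent current across three frogs, absent with an unrelated membrane protein, since overexpression can induce endogenous currents. The strongest evidence is a mutation that changes selectivity or gating.

If nothing appears, retest spare high-dose oocytes and same-age controls around day seven, in case the current is slow to develop. Then check surface expression using the tag. Absence suggests trying partner subunits or mammalian cells, while presence suggests a missing stimulus.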